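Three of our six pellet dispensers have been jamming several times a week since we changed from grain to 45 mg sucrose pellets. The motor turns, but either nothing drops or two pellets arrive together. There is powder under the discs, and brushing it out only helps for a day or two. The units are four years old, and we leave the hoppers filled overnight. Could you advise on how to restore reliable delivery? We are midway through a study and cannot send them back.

The likeliest cause is sucrose taking up moisture in the hoppers overnight. The pellets soften and shed sticky powder, so one lodges in the disc and then drops with the next. Brushing leaves the sugar film behind, which would explain why the trouble returns.

Unplug the dispensers, remove the discs, and wash the detachable pellet-contact parts and delivery tubes in warm water. Wipe fixed surfaces with a damp cloth, keeping the motor and electronics dry. Let everything dry overnight, and don't use oil. From then on, load only a day's pellets, gently sieved, and empty and brush the hoppers after testing. Start a fresh container, store it airtight with desiccant, and let it reach room temperature before opening if refrigerated.

Since only three units jam, wear or alignment may be contributing. Compare them with a good unit for chipped holes, a loose set screw, a disc stopping short of the outlet, or a gap that shaves pellets. Tighten or realign as needed, and make sure the tubes run steeply downhill without sagging. To locate the fault quickly, trigger 100 deliveries with the tube off and 100 with it on, aiming for no more than one error in each. If it fails without the tube, swap discs with a good unit. A fault that follows the disc calls for a replacement, which you can fit yourself.

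If jams persist, borrow or buy a spare dispenser, or try another supplier's 45 mg sucrose pellets in all six boxes. I'd avoid returning to grain midway, because that changes reward value. Meanwhile, test ten deliveries before each squad and flag the affected sessions, checking that the faulty boxes aren't concentrated in one treatment group.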